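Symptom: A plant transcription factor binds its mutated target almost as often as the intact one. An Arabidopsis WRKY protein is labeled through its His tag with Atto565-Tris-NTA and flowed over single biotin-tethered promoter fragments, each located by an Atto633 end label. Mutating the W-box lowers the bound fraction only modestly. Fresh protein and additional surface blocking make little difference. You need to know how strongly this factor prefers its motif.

Both templates carry a dye that may attract the protein's label. This would add false events at DNA positions, where neither surface blocking nor off-target subtraction deals with them. Bleaching is an unreliable remedy because its products stay on the DNA. Cut the dye off as follows.

1. Build an NdeI site about six bases from the dye-bearing primer's 5′ end. Check that each template is cut only there.
2. Load and map the two templates sequentially in one field, using reference beads and little light.
3. Digest with the lasers off, using conditions that bring spot loss to a plateau. Stain a spare chamber to verify that the DNA stays tethered.
4. Rinse out the enzyme and fragments, realign, and reject any remaining fluorescent spots.
5. Add the WRKY protein and count binding at the stored positions.

Evidence for the attraction is limited to one dye pair on a polystyrene-coated surface. Expose cut and uncut mutant DNA to labeled protein and to label alone, and drop the digestion if it makes no difference. Weak discrimination that persists after removal may be real.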